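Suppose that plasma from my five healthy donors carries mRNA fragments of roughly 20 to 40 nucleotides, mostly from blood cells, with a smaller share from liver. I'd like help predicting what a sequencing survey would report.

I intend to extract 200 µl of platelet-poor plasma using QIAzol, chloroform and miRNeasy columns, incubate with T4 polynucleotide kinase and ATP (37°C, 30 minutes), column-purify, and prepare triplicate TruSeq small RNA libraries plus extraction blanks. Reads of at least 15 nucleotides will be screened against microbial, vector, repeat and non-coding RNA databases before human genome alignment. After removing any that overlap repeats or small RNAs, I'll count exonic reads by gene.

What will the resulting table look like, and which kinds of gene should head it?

Your kinase step adds 5′ phosphates and removes 3′ phosphates, so mRNA fragments that TruSeq would otherwise miss become ligatable. It does the same for ribosomal and Y RNA fragments, which will consume much of your sequencing.

Could the exonic reads be DNA or chance alignments? To dominate, DNA would have to survive both acid phenol partitioning and a library method that favours short RNA, which is unlikely. Misalignment is more credible at 15 to 17 nucleotides, but your filters remove its main sources, and fragments of 20 to 40 usually map well. Expect a few spurious genes, often supported by one short sequence. Real transcripts should show several distinct sense-strand fragments, enrichment over introns and little signal in blanks.

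I would expect a sparse, skewed table drawn from a small fraction of total reads, roughly a few percent or less, with hundreds to a few thousand genes, most at low counts. Abundant blood-cell transcripts should head it: globins such as HBB and HBA1/2, ribosomal protein genes, and genes such as ACTB, B2M, FTL and TMSB4X, with some platelet and neutrophil markers. Liver transcripts such as ALB and apolipoproteins should appear lower down. Exact ranks will also reflect fragment protection and ligation bias.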